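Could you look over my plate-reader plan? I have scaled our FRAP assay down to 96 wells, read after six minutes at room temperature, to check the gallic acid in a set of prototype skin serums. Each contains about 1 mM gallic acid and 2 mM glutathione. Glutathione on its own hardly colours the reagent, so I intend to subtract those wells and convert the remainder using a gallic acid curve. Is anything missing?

Your serums contain two thiols per phenol, enough to roughly double a FRAP signal even though glutathione alone barely responds. Some pairs approach fivefold. Subtraction leaves this bias in place, and allowing one or two extra electrons per thiol tends to undercorrect.

Add about 2.5 moles of mercury(II) acetate per mole of glutathione before the reagent. Confirm in your plates that the blank is unchanged and a masked standard mixture matches gallic acid alone within about 10%. Mercury is highly toxic, so collect the plates as hazardous waste. For an additive total, use CUPRAC.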